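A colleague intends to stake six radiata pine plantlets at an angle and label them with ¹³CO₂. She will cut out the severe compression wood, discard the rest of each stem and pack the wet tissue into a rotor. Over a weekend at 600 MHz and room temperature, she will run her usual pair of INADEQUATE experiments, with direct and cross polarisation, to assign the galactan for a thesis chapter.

The material she means to discard includes the opposite wood, which she needs for the assignment. In this compression wood, either version of INADEQUATE will distinguish only about a third of the galactose carbons, leaving her with broad backbone signals near 78.5 and 74.5 ppm and partly resolved terminal C4 and C5.

She can obtain the full set by recording cross-polarisation proton-driven spin diffusion (CP-PDSD) spectra of both tissues, with 30 ms mixing and matching acquisition and processing. She should take slices at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose, then compute compression minus k times opposite. Matching cellulose C4 at 89 ppm provides a first k. An assignment stands only if the entire galactose pattern remains in position as she adjusts that value.

Her chapter should present these as shifts without inferring content, since CP emphasises rigid components and opposite wood is not a galactan-free blank. I recommend that she pack a second rotor with opposite wood and give the weekend to CP-PDSD.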